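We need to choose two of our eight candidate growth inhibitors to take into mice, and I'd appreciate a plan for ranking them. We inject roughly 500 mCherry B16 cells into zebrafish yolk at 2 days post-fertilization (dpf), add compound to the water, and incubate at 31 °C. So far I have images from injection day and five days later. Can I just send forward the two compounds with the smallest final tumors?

Hold off until you know what untreated grafts do between those images. Under your conditions, B16 burden can climb by about two thirds in three days, or to around two and a half times baseline for fibrin-selected tumor-repopulating cells. It then tends to collapse at 5 to 6 dpf. Dexamethasone prevents the collapse, pointing toward host rejection. Your endpoint could therefore penalize a good inhibitor that also dampens immunity.

This course is not seen in every lab. Yolk burden may rise, plateau, or slide from the outset, even with cells that grow well elsewhere, so check yours first.

1. Pilot vehicle-treated grafts in the yolk and the perivitelline space, matching temperature and culture history.
2. Image each larva daily, noting its age and the time since injection.
3. Compute B = projected area × mean fluorescence, totaled over the primary mass and secondary deposits. Confirm proportionality with known injected cell numbers, then plot 100 × B(t)/B(0).
4. Choose a site where controls expand. If they peak, fix that day before testing compounds.
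5. Rank compounds by B(peak)/B(0) relative to vehicle, using that same day for every group. Report B(final)/B(peak) separately as persistence. If there is no peak, rank by B(final)/B(0).
6. If controls lose burden, find a tolerated dexamethasone dose and test it against vehicle. Should the loss continue, check drug activity, larval health, and loss of mCherry. A rescue would not establish T-cell rejection, because the steroid acts broadly and adaptive immunity takes weeks to mature.
7. Tally distant foci separately, as cells can keep spreading while burden shrinks. If vessel exit matters to your choice, inject pericardially and measure extravasated area over total tail tumor area at 12 hours, before much division occurs.

Advance the two compounds that best suppress expansion while the controls are still growing.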